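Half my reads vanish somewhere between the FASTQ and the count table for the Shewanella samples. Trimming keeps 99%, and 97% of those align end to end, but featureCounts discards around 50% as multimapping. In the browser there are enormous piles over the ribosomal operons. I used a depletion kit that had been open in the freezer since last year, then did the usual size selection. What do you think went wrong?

Your rRNA depletion underperformed. Shewanella has many nearly identical ribosomal operons, so rRNA reads align well but to several places, and featureCounts discards them. Undepleted RNA would give around 90% rRNA or more, so you got partial removal.

There are three likely causes, in this order:

- The old kit has deteriorated. Replace it, and check the storage instructions, since capture beads generally shouldn't be frozen.
- The reaction was overloaded or inhibited. Measure input by Qubit, stay comfortably below the kit's limit and clean up any salt or phenol carryover.
- The probes match Shewanella poorly. Check compatibility with the supplier, and switch to species-specific probes if needed.

To tell them apart, look along one operon. Distinct surviving segments, shared across samples, suggest probe gaps. Coverage throughout 16S and 23S suggests general failure, and an rRNA fraction that rises with input points to overloading. Before the next batch, try one RNA with the old and a fresh kit, and compare the remaining rRNA by Bioanalyzer or qPCR.

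Your existing data are probably usable. Leave the multimappers out, remove rRNA genes before normalising and check that the rRNA fraction doesn't track condition. Roughly 3 to 5 million assigned reads per sample usually supports differential expression. If you're short, sequencing these libraries deeper is often cheaper than remaking them.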